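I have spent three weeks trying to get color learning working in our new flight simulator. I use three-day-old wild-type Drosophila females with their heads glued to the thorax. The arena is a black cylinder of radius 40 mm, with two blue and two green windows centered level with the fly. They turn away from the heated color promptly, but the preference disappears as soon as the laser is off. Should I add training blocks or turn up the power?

Raise the windows before changing either. Prompt escape shows that the heat is already aversive. Against black, however, colors at eye level can leave almost no memory, even when flies tell them apart.

Aim for centers 20° above the eye's equator, with windows 40° wide, 20° high and 90° apart. Height is radius × tan(elevation), so your lower edges belong 7.0 mm above the eye and your upper edges 23.1 mm above it.

Next, check your gluing. Level each head under a scaled eyepiece, holding the clamp as it sits in the rig. A head pitched up 20° would bring the raised frontal window straight back to the equator.

Judge the change by (safe time − punished time)/total time with the laser off. Because +20° is a starting value, run separate groups from −20° to +30° in 10° steps, compare them with a Kruskal-Wallis test, and repeat the best position with new flies. Hold power and training length constant throughout, so that any improvement can be attributed to position.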